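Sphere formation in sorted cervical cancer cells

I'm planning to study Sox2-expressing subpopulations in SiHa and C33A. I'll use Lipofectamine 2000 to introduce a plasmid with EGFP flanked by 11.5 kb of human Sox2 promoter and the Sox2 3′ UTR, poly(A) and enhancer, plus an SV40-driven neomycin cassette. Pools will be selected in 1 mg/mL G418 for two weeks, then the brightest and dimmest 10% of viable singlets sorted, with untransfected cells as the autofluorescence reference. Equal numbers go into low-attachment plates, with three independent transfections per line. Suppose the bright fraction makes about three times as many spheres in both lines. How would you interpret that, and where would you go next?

Your sort depends on brightness tracking Sox2, so I would start with what else sets it. Two weeks allows roughly seven to ten doublings, diluting unintegrated plasmid about a hundred- to a thousandfold, while EGFP turns over in about a day. Little transient signal should remain. Integration matters more: copy number and position can vary expression tenfold or more, rivalling promoter differences. A plasmid of roughly 18 kb can also break while retaining neomycin resistance, so your dimmest tenth may include Sox2-positive cells with dead reporters.

However, random variation of that kind mixes the populations and tends to shrink a biological difference. To create a threefold advantage across six independent pools, it would have to be systematically linked to growth.

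The most plausible link is G418, since dim cells may also make less resistance enzyme. They would need to lose about two-thirds of their sphere-forming efficiency despite surviving two weeks of selection and passing the viability gate. That seems less likely, and a few drug-free days before sorting, with an adherent plating comparison, would address it.

I would conclude that reporter brightness enriches for sphere-forming cells, most plausibly through a Sox2-associated state, although the fractions' Sox2 levels remain unmeasured. Next, measure endogenous Sox2 protein and reporter copy number in fresh sorts, and include unsorted cells to distinguish bright enrichment from dim impairment. If Sox2 tracks brightness, move to single-cell serial sphere assays, knockdown with rescue and limiting-dilution tumour initiation.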